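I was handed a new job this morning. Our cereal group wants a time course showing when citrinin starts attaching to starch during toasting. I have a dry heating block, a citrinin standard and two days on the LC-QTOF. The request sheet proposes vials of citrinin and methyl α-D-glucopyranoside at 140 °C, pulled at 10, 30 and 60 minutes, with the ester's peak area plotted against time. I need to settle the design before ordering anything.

Above all, I must put actual starch in those vials and digest it afterward. Methyl glucoside would save work, but it can use up citrinin while leaving hardly any identifiable conjugate, for reasons that remain unknown. A flat product curve would not exclude binding, and a falling citrinin curve would not measure it.

The target needs changing too. The intact ester barely registers, so I need citrinin + sugar − H₂O − CO₂. That gives [M+H]⁺ 369.1544 for one glucose, 531.2072 for two and, less securely, 693.2600 for three. I will add 351.1438 for further dehydration, expecting it below 369 in digests.

For each time point, in triplicate, I will do the following.

1. I will combine 100 mg soluble starch, 100 µL water and 200 µL citrinin (1 mg/mL in acetonitrile), and also prepare starch and citrinin separately.
2. After overnight evaporation, I will heat the vials uncapped.
3. Each gets 2 mL water and 100 µL heat-stable α-amylase, then 30 minutes at 95 °C with occasional shaking.
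4. Once cool, 200 µL supernatant goes into 800 µL acetonitrile for a 10-minute spin at 15,000 g.
5. I will dilute with water to 40% acetonitrile and run reversed-phase LC with positive electrospray.

Several isomers are likely. Each must match within 5 ppm, elute ahead of citrinin, exceed twice the digested starch blank and be missing from citrinin heated alone. A fragment at 207.102 would support it.

These assignments rest on little evidence and lack NMR confirmation, so I want my own positive control. I will heat 20 µg citrinin dry with 200 µg glucose at 160 °C for 10 minutes and check that ¹³C₆-glucose moves the products by 6.020 Da. My plot will show relative signal, since calibration against citrinin would probably read low.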